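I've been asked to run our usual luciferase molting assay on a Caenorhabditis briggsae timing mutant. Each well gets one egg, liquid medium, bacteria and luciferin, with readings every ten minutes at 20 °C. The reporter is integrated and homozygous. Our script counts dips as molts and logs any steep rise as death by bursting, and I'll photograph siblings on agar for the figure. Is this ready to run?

Patchy inheritance of the reporter would be the obvious concern, but a homozygous integrated line takes care of that.

I'm less comfortable that the script names an injury from brightness alone. When different events can give a similar signal, a rule with only one label assigns them all to it. Pictures of individuals raised another way can't be relied on to expose the mistake.

Here the label is bursting, and my pictures would come from agar while my traces come from liquid. In C. elegans, a steep rise that replaces a dip can mark failure to shed the pharyngeal cuticle, in mutants that look normal on plates. Nobody knows why the light increases, so I can only suspect the same of C. briggsae. If it holds, I'd report too many immediate deaths and miss a molt in each affected animal.

So the plan needs changing. I'll flag rises that replace a dip separately from those that follow one. After the event I'll stop a run, recover those animals and some siblings with normal traces, and keep each matched to its well. Under differential interference contrast, I'll look for tissue extruded through the vulva and for old cuticle still attached through the mouth plug. Wherever the head confirms failed shedding, I'll record an attempted molt.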